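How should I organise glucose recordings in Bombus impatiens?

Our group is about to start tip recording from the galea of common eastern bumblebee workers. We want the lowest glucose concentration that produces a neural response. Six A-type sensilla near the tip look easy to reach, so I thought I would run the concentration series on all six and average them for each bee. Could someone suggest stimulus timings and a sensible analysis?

Before averaging anything, apply demineralised water to all six positions in a few bees and compare the spike counts by position.

In commercial Bombus terrestris audax workers, galeal A-type sensilla 4–6 fire more to plain water than sensilla 1–3. In practice, spike sorting does not separate that firing from the main sugar neuron's, so it enters the apparent sugar response. For B. impatiens, assume neither that the positions are interchangeable nor that the same three are quiet.

Subtracting a blank or adding a position term is an unsafe way out. Both treat the background as constant across stimuli, whereas in audax workers lactose, xylose and mannose above about 10 mM shut it down. Its behaviour in a stimulating sugar is unsettled. Choosing quiet hairs leaves less background to misread and is workable, although it has not been compared with correcting pooled counts.

Here is the sequence I would follow.

1. Choose positions from the water survey. If all six are similarly quiet, keep all six. If some fire more, keep just the quiet ones, and use that same set in every bee.
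2. Prepare demineralised water and a glucose series that includes 10, 100 and 1,000 mM. Water stays in the main experiment because a quiet hair is not necessarily a silent one.
3. Touch each chosen sensillum for 2 s per stimulus, leaving at least 3 min between contacts.
4. Band-pass filter at 300–2500 Hz, and count spikes from 0.1 to 1.1 s after the contact artefact.
5. Fit a mixed model with concentration as a factor and bee as a random effect, then compare every concentration with water.

Give your first session to the water survey. Then run the series on the positions it shows to be quiet, and report the lowest glucose concentration that exceeds water at post hoc p<0.05.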